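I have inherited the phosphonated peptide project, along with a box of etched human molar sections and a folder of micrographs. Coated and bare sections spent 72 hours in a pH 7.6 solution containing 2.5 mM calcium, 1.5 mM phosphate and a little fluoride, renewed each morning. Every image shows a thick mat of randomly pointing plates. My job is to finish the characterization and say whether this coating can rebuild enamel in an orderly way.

The bare sections are as heavily covered as the coated ones. That makes me suspect a solution so supersaturated that it deposits mineral unaided, swamping whatever the peptide does. More imaging of these specimens cannot settle my question.

What I need most is slower deposition and more time. I will use artificial saliva of recorded composition, renewed daily, and pull sections at three and six days. Bare and unmodified-peptide sections will be my controls, and they should stay nearly free of new mineral.

Beforehand, I will leave each liquid alone at 37 °C for 24 hours, following extinction at 405 nm and looking for sediment. If the saliva precipitates, I will reduce its calcium, phosphate or pH and repeat.

I will believe in repair if cross-sections show oriented crystals running out of the enamel and nanoindentation shows hardness returning, calculated as (treated − etched)/(sound − etched).

Support for this approach is narrow, and saliva may also help through inhibitors. I will therefore run the old solution alongside to see whether the medium matters here.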